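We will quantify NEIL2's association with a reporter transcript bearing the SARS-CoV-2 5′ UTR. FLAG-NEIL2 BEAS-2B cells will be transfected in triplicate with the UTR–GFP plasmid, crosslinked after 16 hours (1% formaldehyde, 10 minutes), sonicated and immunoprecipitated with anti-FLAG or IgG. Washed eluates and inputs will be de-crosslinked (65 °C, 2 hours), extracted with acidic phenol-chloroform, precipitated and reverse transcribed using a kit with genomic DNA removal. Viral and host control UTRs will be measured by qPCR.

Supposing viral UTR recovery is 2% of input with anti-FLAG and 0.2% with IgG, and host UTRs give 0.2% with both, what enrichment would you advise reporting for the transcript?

My first thought is that NEIL2 is a DNA repair protein, and the transfected plasmid carries the same sequence as the transcript. Could I be counting crosslinked plasmid? The host UTRs would not reveal that. However, acidic phenol removes most DNA, and the kit's removal step attacks what remains. If together they leave roughly a thousandth or less, even a tenfold excess of plasmid over transcript would supply only about 1% of the input signal. Recovering a tenth of that would give 0.1%, well short of 2%. I think carryover is unlikely to explain the result, and a reaction without reverse transcriptase would confirm this cheaply.

I also wonder whether an abundant reporter simply sticks to beads. Expressing recovery as a percentage of input accounts for abundance, IgG measures that stickiness, and the host UTRs show that anti-FLAG is not collecting RNA indiscriminately.

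I would report tenfold enrichment over IgG, from 2% divided by 0.2%, against onefold for the host UTRs, giving the input percentages alongside. I would describe it as association of FLAG-NEIL2 with the UTR-bearing reporter transcript. Formaldehyde also captures indirect contacts, and assigning the association to the UTR itself would need a UTR-free GFP comparison.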